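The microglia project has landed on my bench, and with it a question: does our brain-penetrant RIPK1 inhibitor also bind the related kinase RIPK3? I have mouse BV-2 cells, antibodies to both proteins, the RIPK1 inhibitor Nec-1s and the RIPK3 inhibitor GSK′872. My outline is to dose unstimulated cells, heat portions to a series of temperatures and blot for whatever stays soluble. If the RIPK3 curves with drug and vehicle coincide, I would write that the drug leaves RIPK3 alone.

That last sentence assumes that bound RIPK3 would look different on my blot. In unstimulated mouse dermal fibroblasts and human U937 cells, 20 µM GSK′872 produces no detectable RIPK3 shift in this cellular thermal shift assay, even though it binds the purified kinase domain. I can't say whether BV-2 cells share that behavior. If they do, I could call a dual inhibitor selective, so the controls get a run of their own first.

I will treat triplicate cultures for one hour with vehicle, 20 µM Nec-1s or 20 µM GSK′872, heat aliquots for three minutes and quantify both soluble proteins. I'll begin at 49–57 °C for RIPK3 and widen the range until I have both melting curves in full.

If GSK′872 moves RIPK3 reproducibly, I keep it as my control and test our drug in cells, confirming any negative with purified protein. If neither kinase moves, the assay needs repair first. If only RIPK1 moves, my RIPK3 negatives tell me nothing, and purified protein must answer the question.

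For that work I need 10 µg mouse RIPK3 kinase domain with SYPRO Orange, a dye that reports unfolding, in each 25 µl reaction. I'll dilute our drug threefold from 30 µM, include vehicle and 30 µM GSK′872, and compare melting temperatures on a ramp from 25 to 80 °C at 1 °C per minute. Then I'll confirm by ADP-Glo kinase assay, with 10 nM enzyme and 10 µM ATP for four hours, letting 1 µM GSK′872 define complete inhibition.

Should GSK′872 both shift and inhibit the protein while our drug does neither, I'll write that the drug probably misses this domain, as measured outside cells. Today I will seed the control cultures and hold the drug back until I have read their blots.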